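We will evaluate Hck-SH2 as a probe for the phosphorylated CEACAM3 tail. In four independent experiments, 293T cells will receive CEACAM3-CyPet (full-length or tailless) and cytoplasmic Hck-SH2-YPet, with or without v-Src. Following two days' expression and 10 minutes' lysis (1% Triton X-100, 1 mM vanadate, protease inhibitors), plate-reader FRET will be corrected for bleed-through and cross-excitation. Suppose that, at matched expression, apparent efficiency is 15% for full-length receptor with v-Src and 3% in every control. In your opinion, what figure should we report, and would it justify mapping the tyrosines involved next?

Energy transfer from CyPet to YPet requires the two to be within roughly 10 nm. In a dilute lysate, free proteins are much too far apart on average, so a corrected signal above background mainly reports complexes. SH2 domains bind phosphotyrosine, which v-Src supplies and vanadate protects during lysis. The design tests both requirements, and removing either the kinase or the tail lowers the signal to the same 3%.

Because Triton dissolves membranes, could it be introducing partners that never meet in a cell? That would matter if one were normally shut inside an organelle or faced the outside. Here the CEACAM3 tail projects into the cytoplasm, where the probe is expressed, so they have had access to each other throughout expression. Some complexes may exchange or form after lysis, but these would still reflect the recognition of the phosphorylated tail that you set out to test.

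Report an apparent FRET efficiency of 15% against 3% in the controls, a difference of 12 percentage points, with a confidence interval calculated from the four independent experiments. Describe it as tail-dependent and v-Src-dependent association measured in lysate. The word "apparent" is appropriate because the value depends on the fraction bound as well as on fluorophore geometry.

This result would justify mapping the tyrosines. Replace each of the two ITAM-like tyrosines with phenylalanine, singly and together, and see which changes bring the signal towards 3%.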